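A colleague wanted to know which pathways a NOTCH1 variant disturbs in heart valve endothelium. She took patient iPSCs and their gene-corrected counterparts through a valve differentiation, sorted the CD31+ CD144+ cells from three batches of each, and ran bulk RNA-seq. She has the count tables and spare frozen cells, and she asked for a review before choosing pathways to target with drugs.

The pathway analysis should wait, because her gate also collects vascular endothelium. Each measurement is roughly (1 − f)E + fV, where f is the vascular fraction and E and V are endocardial and vascular expression. If f differs between genotypes, vascular pathways will look like altered regulation within valve cells.

She should re-sort both lines, taking live, single CD144+ cells that are LEPR+ CLDN5−. LEPR is enriched in endocardium, valve included, whereas CLDN5 marks vessels. NPR3 would be a poor substitute because valve endothelium lacks it. Both antibodies must recognize extracellular epitopes on unfixed cells, with fluorescence-minus-one controls setting the gates and vascular cells proving that the CLDN5 stain works.

She should record f for every batch and save the CLDN5+ cells for comparison. Before sequencing, qPCR should show shared CDH5, higher ADGRG6 in her target fraction and higher PDGFB in the comparator. The sort has had little validation, so both lines need a pilot. She can then compare genotypes within the endocardial-enriched fraction, remembering that it may include chamber cells.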